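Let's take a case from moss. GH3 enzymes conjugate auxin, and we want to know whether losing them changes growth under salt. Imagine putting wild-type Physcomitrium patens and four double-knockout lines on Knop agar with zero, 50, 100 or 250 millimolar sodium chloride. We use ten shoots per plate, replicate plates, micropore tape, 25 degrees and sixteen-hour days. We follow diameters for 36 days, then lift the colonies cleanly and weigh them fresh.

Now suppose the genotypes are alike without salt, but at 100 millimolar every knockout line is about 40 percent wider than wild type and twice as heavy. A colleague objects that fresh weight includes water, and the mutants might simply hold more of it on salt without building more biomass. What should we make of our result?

We can check the weights against the diameters. A colony 40 percent wider covers 1.4 squared, or about twice, the area, so weight per unit area is essentially unchanged. For water alone to explain this, the same dry matter would have to hold over twice the water and spread across twice the agar. But moss colonies widen over five weeks by extending filaments and adding cells, and a modest difference in hydration cannot produce that spread. We also see the effect in all four lines, and only with salt. We conclude that the GH3 knockouts grow better than wild type at 100 millimolar salt, making colonies about twice as large.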